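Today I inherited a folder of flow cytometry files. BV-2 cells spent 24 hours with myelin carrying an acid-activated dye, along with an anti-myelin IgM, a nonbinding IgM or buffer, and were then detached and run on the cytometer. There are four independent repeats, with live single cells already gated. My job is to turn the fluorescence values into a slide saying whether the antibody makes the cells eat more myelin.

These signals arise as swallowed myelin acidifies, which happens without antibody too. Nonbinding IgM may reduce that basal uptake, making an idle antibody look stimulatory beside it. Support for this is narrow, so I will check our own nonbinding/buffer ratio.

After subtracting background, I will also compute test/buffer and test/nonbinding per repeat, with confidence intervals on the log scale. My slide will show all three. It will say "increased" only if the test/buffer interval, transformed back, sits above 1, and "specific" only if test/nonbinding also clears 1.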